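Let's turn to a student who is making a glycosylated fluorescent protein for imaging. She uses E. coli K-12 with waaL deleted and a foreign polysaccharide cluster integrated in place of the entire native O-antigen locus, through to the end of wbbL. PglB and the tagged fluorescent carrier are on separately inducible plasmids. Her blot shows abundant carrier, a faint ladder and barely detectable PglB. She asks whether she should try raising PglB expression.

Before you answer her, think about what is on the chromosome. An ordinary K-12 waaL mutant still has most of its O-antigen cluster, and with some foreign glycans those leftovers hold glycosylation down. Poor conversion in that background is a reason to try deleting wbbH through wbbL. Now, where did her cluster go? It replaced that whole locus. She has none of those genes left to remove, so her proposal is sensible, particularly as scarce PglB can give very little transfer.

She should titrate the PglB inducer while holding carrier induction steady. For each culture, she takes an unsaturated anti-tag blot, subtracts background, and divides the ladder signal by the ladder and unmodified signals combined. She checks that the ladder binds glycan-specific serum and disappears without PglB. Then she purifies from the promising cultures and measures conjugated sugar per litre, because a percentage doesn't tell her how much reagent she has. And if extra enzyme makes no difference? Then she asks whether the cells are supplying enough glycan.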